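A threshold built for ordinary cases removes the real but unusual ones.

In brain imaging, software discards dim parts of a scan as lying outside the brain. EEG equipment worn in the scanner can darken real cortex, which then goes untested and looks inactive.

In cell engineering, clones are often screened for extra protein. Yet cells given the self-repressing clock protein CRY1 can work well while holding less of it overall, possibly through feedback, so the screen rejects successes.

Exercise.

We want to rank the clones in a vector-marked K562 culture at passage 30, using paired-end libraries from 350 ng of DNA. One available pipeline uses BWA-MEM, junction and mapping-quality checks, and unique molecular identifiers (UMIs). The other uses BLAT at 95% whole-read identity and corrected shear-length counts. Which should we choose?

Solution. Whole-read identity, like brightness or protein level, is a proxy that a true case can fail for reasons of its own. A clone's reads share their flank, so they can fail together, probably where the line differs from the reference. The runner-up would then rank first.

Choose the first pipeline, because the 95% cutoff can delete even a dominant site. Require three exact genomic bases at the junction, 60 aligned bases and high mapping quality, and confirm that clones of known copy number yield all their sites. Count UMIs, since large clones run short of shear lengths and remain underestimated after correction. Even raw reads can measure them better.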